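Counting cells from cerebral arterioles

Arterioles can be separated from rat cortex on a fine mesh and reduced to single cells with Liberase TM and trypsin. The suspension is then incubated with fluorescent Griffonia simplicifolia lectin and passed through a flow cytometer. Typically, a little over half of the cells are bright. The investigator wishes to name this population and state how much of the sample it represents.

A hasty report would call these cells endothelial, following mouse brain practice, and overstate endothelium about twofold or more. In this preparation they are probably vascular smooth muscle, while CD31-positive endothelium remains unstained. Because evidence is limited and laboratories disagree, verify that lectin and anti-CD31 label separate cells in your own digest. Count endothelium by CD31. Express lectin-positive, CD31-negative, CD11b-negative cells as a percentage of live singlets, and call them presumptive smooth muscle until sorted cells show enriched Acta2 and Myh11 with other lineage markers depleted.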